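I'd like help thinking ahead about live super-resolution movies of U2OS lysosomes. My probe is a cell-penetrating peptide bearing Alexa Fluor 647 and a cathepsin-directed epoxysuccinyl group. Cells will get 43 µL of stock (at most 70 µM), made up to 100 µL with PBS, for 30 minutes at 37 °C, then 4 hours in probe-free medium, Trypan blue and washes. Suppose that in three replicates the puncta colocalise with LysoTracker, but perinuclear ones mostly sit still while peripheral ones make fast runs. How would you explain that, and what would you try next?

Let's first ask whether labelling could create this pattern. We're applying up to 30 µM of a covalent cathepsin inhibitor, so some enzyme will be inactivated. To stall transport, though, inhibition would have to cause substantial cargo accumulation and swelling. A 30-minute pulse and four-hour chase make that less likely than sustained inhibition would, and fast runs show that transport still works.

The stock also makes up 43% of the loading mixture, so we're presumably using an aqueous one. Even pure water would give only temporary hypotonic stress, with hours to recover.

We can best explain the result as normal lysosome organisation. A crowded perinuclear pool is gathered by dynein and restrained partly by ER contacts, while peripheral lysosomes make motor-driven runs along microtubules. LysoTracker supports their identity as acidic late endosomes or lysosomes.

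Next we'd measure speed, run length and paused fraction against distance from the nucleus, then add nocodazole, which should abolish long runs. Co-imaging the ER would test whether pauses coincide with contacts. Tracking LysoTracker alone under gentle illumination should reproduce the same regional pattern.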